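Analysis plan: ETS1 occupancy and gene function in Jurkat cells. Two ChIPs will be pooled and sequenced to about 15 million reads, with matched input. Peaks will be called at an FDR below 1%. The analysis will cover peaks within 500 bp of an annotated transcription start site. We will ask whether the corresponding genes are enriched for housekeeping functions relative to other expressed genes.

Every peak entering this analysis is at a promoter, and for ETS1 promoter peaks in Jurkat the usual FDR cutoff is sufficient.

Extra screening matters when such data are used to list distal enhancers. Roughly a quarter of all significant ETS1 peaks fall outside a primary T cell DNase map and largely fail ChIP-qPCR, so an enhancer study would compare score-matched sites inside and outside the map before choosing a filter. However, nearly all of those outside peaks are distal. Our promoter window already excludes them, whether they reflect noise or faint binding, and an accessibility filter would barely alter the gene set.

We will therefore call peaks against input at the stated threshold, retain those within the promoter window, and count each gene once. We will compare the proportion of housekeeping genes among bound and unbound expressed genes with Fisher's exact test, reporting the odds ratio and its confidence interval. All significant promoter peaks will be used without further filtering.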